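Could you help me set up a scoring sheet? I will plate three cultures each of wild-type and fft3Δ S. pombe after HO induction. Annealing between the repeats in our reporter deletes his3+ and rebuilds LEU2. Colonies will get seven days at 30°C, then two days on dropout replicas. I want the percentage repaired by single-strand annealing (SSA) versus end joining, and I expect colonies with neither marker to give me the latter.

Head that column "unassigned." Even on your schedule, most or all fft3Δ double negatives carry the SSA product, so calling them end joining would create a false pathway switch.

Purify 10–20 representative double negatives per strain from the nonselective plates. Sequence LEU2 and the cut site, including parental and Leu+ controls. Multiply the fraction carrying the SSA junction by the total number of double negatives, and add that to your SSA count. Leave failed PCRs unassigned, and enter a clone under end joining only when you have read its end-joining junction.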